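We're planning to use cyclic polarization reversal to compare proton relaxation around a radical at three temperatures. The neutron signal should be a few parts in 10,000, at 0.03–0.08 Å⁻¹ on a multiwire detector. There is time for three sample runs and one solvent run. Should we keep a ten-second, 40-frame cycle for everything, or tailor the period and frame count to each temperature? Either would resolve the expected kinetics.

Keep the one cycle. Tailoring would change the instrument's timing together with the variable that you are studying. An instrument can leave a repeating imprint that depends on its timing, and a control records that imprint only for the settings at which it was taken.

In your case, the detector's imprint would blend into each relaxation curve and could bias its time constant either way. With three framings, you might report differences between those biases as a temperature dependence, and one solvent run couldn't be trusted to correct them all.

The particular trouble with multiwire detectors is that pixel response can oscillate with the frames, probably owing to the readout. For one detector the figure is around 7 × 10⁻⁴, with neighbouring rows out of phase. Beam spots then appear to report changing transmission, and their modulation extends along the wires into the low-Q region. Subtracting the cycle mean won't remove it.

Give the solvent the same microwave cycle, trigger, 40 frames, geometry and beamstop as the samples, and comparable statistics. Keep leakage low, and don't use a beam spot to normalize frames. Bring the runs to a common scale, remove their means, and subtract the solvent's time-dependent part before fitting. This assumes a stable detector, so also fit the unsubtracted oscillations with a smooth background varying in Q and time, and count any disagreement as systematic uncertainty.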